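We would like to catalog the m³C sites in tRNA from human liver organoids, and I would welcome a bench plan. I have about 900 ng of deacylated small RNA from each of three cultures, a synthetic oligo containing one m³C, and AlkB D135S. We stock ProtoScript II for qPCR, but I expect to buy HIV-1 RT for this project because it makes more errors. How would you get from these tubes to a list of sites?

Use the ProtoScript II you already have. Overall error rate does not tell you what an enzyme does at m³C, and neither does performance at m¹A. Although it descends from M-MuLV, ProtoScript II reads through m³C with strong misincorporation. Expect fewer stops than with HIV-1 RT, and slightly more mismatches than with that enzyme or RT-1306. This preference rests on little sequence variety, and the HIV enzymes might improve with more magnesium, so use step 5 if you want to compare them.

1. Spike the oligo into each sample, then ligate the 3′ adapter.
2. Incubate about two-thirds of the ligated RNA with AlkB D135S for two hours at 25 °C. Split the rest into untreated replicates.
3. Copy all portions with ProtoScript II in its supplied buffer, with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C. Continue for 16 hours at 35 °C. The value of this extension is unestablished, and a one-hour aliquot would let you judge it.
4. Ligate the second adapter to the cDNA to keep truncated molecules, then amplify and sequence.
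5. Sort oligo reads into stops before the site, stops just after copying it, and read-throughs. Score each condition as mutated read-throughs divided by the sum of all three classes.
6. At every tRNA cytidine, divide non-C calls by coverage, expecting mostly T. Calculate AlkB sensitivity as 1 − (treated rate / untreated rate).
7. Begin with minimums of 20 reads, 20% mutation and 50% sensitivity. Tune them against unmodified cytidines and replicate agreement.

Position 32 of serine and threonine tRNAs is your positive control, and its signal should largely vanish after AlkB. The oligo may retain some signal because deprotection can turn m³C into m³U. Report new sites as candidates until independently confirmed, and do not equate mutation rates with occupancy without calibration.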